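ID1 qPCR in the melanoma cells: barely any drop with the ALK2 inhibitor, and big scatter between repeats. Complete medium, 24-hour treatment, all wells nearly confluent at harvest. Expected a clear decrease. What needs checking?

My best bet is the timing and density. ID1 mRNA responds within an hour or two, and by 24 hours feedback, spent medium and confluence can leave little BMP-driven expression to inhibit. Check these in order:

1. Culture conditions. Seed equal numbers, treat at 50 to 70% confluence and harvest at 2 to 4 hours. Fresh serum induces ID1 and adds scatter, so rest cells overnight in 0.5% serum and add drug without changing the medium.
2. Receptor dependence. Melanoma cells often make BMP4, which signals largely through ALK3 and may escape an ALK2-selective compound. Compare with 100 to 250 nM LDN-193189, which blocks both.
3. The inhibitor. Use a fresh aliquot at three doses, with matched DMSO.
4. The qPCR. Technical replicates should agree within about 0.3 cycles, and two reference genes should hold steady. Your existing Ct values will show this today.

One experiment separates the first three. Pretreat with vehicle, your inhibitor or LDN-193189 for 30 minutes, then incubate for 2 hours with or without 50 ng/mL BMP6. Measure ID1 and blot parallel wells for phospho-SMAD1/5.

If only LDN-193189 works, suspect ALK3 or your compound, and use ALK2 siRNA to decide. If both block induction but spare basal ID1, the baseline is probably BMP-independent, so use the stimulated assay.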